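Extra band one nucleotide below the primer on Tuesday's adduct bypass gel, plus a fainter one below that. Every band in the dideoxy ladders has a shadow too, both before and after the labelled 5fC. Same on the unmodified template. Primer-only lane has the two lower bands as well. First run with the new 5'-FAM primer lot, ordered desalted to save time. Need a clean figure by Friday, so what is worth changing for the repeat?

The new primer almost certainly contains n-1 and n-2 synthesis products, since the lower bands appear without polymerase. Desalting leaves these behind, and molecules with an internal deletion can still extend, giving every ladder band a shadow. Your adduct and reaction conditions aren't responsible.

Use the old lot if any remains. Otherwise, purify this one on a 20% denaturing polyacrylamide gel. Load 1 to 2 nmol across a wide well, run it far enough to separate single nucleotides, and cut the top band under blue light, sacrificing its lower edge. Crush and soak overnight in 0.3 M sodium acetate with 1 mM EDTA in the dark, filter, ethanol precipitate with glycogen and requantify. Even 30% recovery is plenty.

Before repeating the assay, run purified and crude primer side by side, including a heavily loaded lane to reveal residual shadows. If you get one band, repeat with everything else unchanged.

As a backup, order a PAGE-purified lot today if it can arrive in time. PAGE generally removes n-1 better than standard reverse-phase HPLC does.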